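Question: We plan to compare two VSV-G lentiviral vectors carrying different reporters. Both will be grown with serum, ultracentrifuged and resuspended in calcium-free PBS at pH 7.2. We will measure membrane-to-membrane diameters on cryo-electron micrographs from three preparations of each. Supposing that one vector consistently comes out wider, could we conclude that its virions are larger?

Best answer: Yes. You are assigning a size to a unit that can stick to its neighbours, and that inflates the answer whenever a method cannot tell where one unit stops and the next begins.

Dynamic light scattering has this weakness. When serum is scarce relative to virus, as in your buffer, these vectors can self-aggregate and give a main peak near 400-500 nm. Raising the serum-to-virus ratio disperses the clusters and helps to identify them.

Your micrographs, however, show each envelope. Five touching virions will give five diameters, so no unresolved group enters the average. Freeze the samples in PBS as planned, calibrate the magnification, and apply the same measuring rule to both vectors. Treat the preparations as your replicates, and report a consistent difference as a difference in virion size.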